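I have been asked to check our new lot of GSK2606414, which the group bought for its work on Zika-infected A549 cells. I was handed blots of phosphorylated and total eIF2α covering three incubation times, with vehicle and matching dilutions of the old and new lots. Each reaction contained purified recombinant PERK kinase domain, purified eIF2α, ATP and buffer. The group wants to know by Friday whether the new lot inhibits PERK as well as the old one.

These reactions use purified proteins, and PERK is the only kinase present. In Zika-infected A549 cells, I would blot phosphorylated and total IRE1α beside PERK at every harvest, because the drug can partly lower IRE1α phosphorylation on days two and three. These tubes contain no IRE1α to inhibit and no cellular pathways to cross-react, so the ordinary substrate readout answers the question.

I will choose an incubation time in the linear range, divide phospho-eIF2α by total eIF2α, normalize to vehicle and compare the two lots' dose-response curves.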